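Materials chemists often need to know whether two peptide building blocks mingle within a fibre. They give each a dye and look. But trade the dyes over and the answer can change, even with sparse labelling, probably because each dye nudges its carrier's interactions in a different way.

Electrophysiologists face something similar when asking whether a new rhodopsin pumps ions. A fluorescent protein fastened straight to its end can eliminate the current, possibly by obstructing the pump or keeping it from the cell surface. In both fields, the means of seeing has become part of the experiment.

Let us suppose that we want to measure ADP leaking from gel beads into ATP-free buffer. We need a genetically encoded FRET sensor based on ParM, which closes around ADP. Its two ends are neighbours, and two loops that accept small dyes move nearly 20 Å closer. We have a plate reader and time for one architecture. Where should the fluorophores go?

We are about to hang something heavy on a machine and ask it to keep moving. Wherever we do that, the cargo may obstruct the action. ParM is our pump, and closure is our current. If mere dyes can disturb fibres, we can hardly assume that two whole proteins will be harmless in these loops. They probably interfere with folding or closing, and we would spend our one screen finding few sensors.

You might object that neighbouring ends offer no distance change. Here you need a fact that the analogies cannot supply: ParM's termini can give more hits, probably because FRET also depends on the fluorophores' relative orientation. The evidence is narrow, but start there. Attach donor and acceptor to intact ParM, and vary their orientation using circular permutants, whose chains begin at different points. Cross five versions of each, including the native forms. Keep pairs whose peaks respond oppositely to ADP, then vary each linker over three, five and seven residues.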